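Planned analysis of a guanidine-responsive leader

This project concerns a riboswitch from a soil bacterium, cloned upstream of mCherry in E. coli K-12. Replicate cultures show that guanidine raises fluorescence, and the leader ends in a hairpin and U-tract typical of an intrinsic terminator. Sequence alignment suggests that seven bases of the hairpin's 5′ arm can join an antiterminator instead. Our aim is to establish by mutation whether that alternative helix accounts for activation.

Rationale. A mutant will count as a test of the helix only after its terminator has been shown to work alone. Transposing the bases of a terminator pair disrupts the competing helix while conserving hairpin pairing, GC content and the U-tract. Those properties do not guarantee function. Four transpositions at the loop end can suffice to turn an expected off mutant on, so changing all seven could mislead us. Evidence for this limit is narrow, and we will determine it by measurement instead of from calculated stability.

Constructs. After mapping the pairs that contribute a 5′ base to both structures, we will build cumulative series from the loop-proximal and loop-distal ends. Each will grow by one pair per construct, with the smallest changes built first. The parent and every mutant will have a terminator-only counterpart, from which the aptamer and upstream antiterminator strand are absent. A disrupted U-tract will not serve as this control, since it cannot diagnose unexpected brightness.

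Measurements. Complete switches will be grown with and without guanidine, on the same plates as their counterparts. Readthrough will equal (F − B)/(C − B). Here F is the counterpart's density-normalized fluorescence, B is that of cells without mCherry, and C is that of an equivalent reporter lacking the terminator.

Eligibility. We will admit mutants whose readthrough differs little from the parent's, relative to variation among replicates and the switch's dynamic range. This may leave only the first two or three members of a series.

Interpretation. An eligible mutant that is dim in both media will indicate loss of antitermination. One that is bright in both will suggest unintended folding with upstream sequence. A bright mutant with a leaky counterpart will be reported as a terminator defect and will not weigh against the model.

Decision. Conclusions will follow from the fewest transpositions that hold the switch off, checked for agreement between series. Should no eligible mutant stay off, we will alter the helix's upstream strand wherever aptamer function permits.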